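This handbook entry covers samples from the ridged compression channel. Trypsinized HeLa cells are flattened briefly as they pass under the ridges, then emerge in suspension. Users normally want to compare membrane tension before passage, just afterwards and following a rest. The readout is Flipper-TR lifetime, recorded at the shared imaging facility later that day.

1. **Have fixative waiting at the outlet, and get prestained cells into it within about a minute.** Lifetime differences can persist through fixation, whereas cells carried away alive may recover before imaging.
2. Label beforehand, using 1 µM Flipper-TR on live cells for 40 minutes at 37 °C. Labeling after fixation is unvalidated.
3. Include untreated and ten-minute recovery samples to establish baseline and reversibility.
4. Include cells in full-strength and half-strength PBS, fixing the latter while swollen. Evidence across cell types is thin, so this pair tests yours.
5. Give all tubes 4% paraformaldehyde for 15 minutes at room temperature and two rinses, because only identically fixed groups are comparable.
6. Image cell equators on poly-L-lysine glass after equal delays. Fit two exponentials, record the component with most photons, and check maps for patches that averages conceal.
7. Require the swollen control to read higher before trusting a negative result. Otherwise, fix earlier or work live.
8. Report relative changes only, because live calibrations do not transfer and lipid composition also influences lifetime.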